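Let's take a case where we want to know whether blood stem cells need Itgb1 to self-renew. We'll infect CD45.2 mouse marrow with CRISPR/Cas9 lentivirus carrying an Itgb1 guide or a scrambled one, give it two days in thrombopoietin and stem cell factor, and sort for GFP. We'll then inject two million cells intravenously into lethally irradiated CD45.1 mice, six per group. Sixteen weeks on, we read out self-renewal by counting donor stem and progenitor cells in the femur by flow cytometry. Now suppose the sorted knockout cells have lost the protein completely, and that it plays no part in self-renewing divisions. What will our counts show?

What has to happen for us to count one donor stem cell in the femur? Its ancestor must survive in the blood, stick to marrow vessels, cross them, lodge in a niche and only then self-renew. Our count responds to all of those steps together.

Itgb1 encodes integrin beta 1, the shared subunit of VLA-4, VLA-5 and the alpha 6 laminin receptor, which stem cells use to enter and settle in marrow. Our cells have lost it before injection. Could other adhesion molecules compensate, or two million cells overwhelm the defect? They would have to restore seeding to nearly normal, and that is unlikely with the whole beta 1 family gone. The scrambled cells home normally, so they can't separate this failure from a loss of self-renewal. Any rare unedited contaminants would also be strongly favoured, so we should check surviving donor cells for CD29.

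We will therefore see good engraftment with the scrambled guide and very few or no donor stem and progenitor cells with the knockout, just as if Itgb1 were essential for self-renewal. In fact, with no support marrow described, the knockout recipients may die of marrow failure within roughly two to three weeks, long before our readout.

To test self-renewal, we should let the cells engraft first and then delete Itgb1 inducibly, for example in mixed chimeras of floxed and wild-type marrow. We can then follow stem cell numbers and divisions in place, checking blood and spleen for displaced cells. An intravenous secondary transplant would bring the homing problem back.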